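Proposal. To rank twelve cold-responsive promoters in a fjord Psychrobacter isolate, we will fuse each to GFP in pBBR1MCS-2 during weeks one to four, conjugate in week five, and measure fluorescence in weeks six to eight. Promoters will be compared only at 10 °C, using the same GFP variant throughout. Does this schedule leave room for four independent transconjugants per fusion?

Review. Temperature affects GFP maturation, but that shouldn't distort a ranking made with one protein at one temperature.

My concern is that all twelve constructs share a dependency first tested in week five. Transferred DNA founds a resistant colony only if the new host keeps copying it, which success in other species can't guarantee. If your isolate won't maintain this backbone, you will have no replicates at all, and will have lost a month.

Although called broad-host-range, pBBR1MCS-2 can fail in Psychrobacter, probably because it isn't replicated: adding a native replication module can make it work. Experience is mixed, and one strain is known to accept it unmodified, so test yours.

Please open the schedule with a pilot mating of an empty native-replicon shuttle, such as pPS-BR. Recover intact plasmid, and check retention over an unselected period as long as the assay. Then build the fusions in the validated backbone, using the pilot's yield to plan for four transconjugants each.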